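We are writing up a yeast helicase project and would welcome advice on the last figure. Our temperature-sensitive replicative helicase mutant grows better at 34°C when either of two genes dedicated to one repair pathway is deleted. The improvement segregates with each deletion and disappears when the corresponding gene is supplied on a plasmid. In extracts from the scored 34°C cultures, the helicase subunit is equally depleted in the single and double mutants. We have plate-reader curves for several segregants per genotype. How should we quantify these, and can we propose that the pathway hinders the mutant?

You can propose that, and an ordinary growth-rate analysis will do. Results like yours become misleading when the rescued strain has recovered its unstable protein and so no longer has the original defect. Your subunit is just as depleted in the doubles, in the very cultures you scored, so that explanation is excluded. Your crosses and plasmids already tie the effect to the deletions.

1. Subtract the medium blank and fit the natural logarithm of optical density against time during exponential growth. The slope is the growth rate.
2. Divide each rate by the wild-type rate from the same plate to obtain relative fitness, W.
3. For each deletion, calculate the interaction as W(double) − W(helicase mutant) × W(deletion alone). A positive value means better growth than expected.
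4. Average replicate wells within each segregant, and calculate confidence intervals across segregants.
5. Plot observed and expected fitness together, with the complemented strains alongside.

Then write that this pathway limits growth when the helicase subunit is scarce. You do not need further strains to support that proposal.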